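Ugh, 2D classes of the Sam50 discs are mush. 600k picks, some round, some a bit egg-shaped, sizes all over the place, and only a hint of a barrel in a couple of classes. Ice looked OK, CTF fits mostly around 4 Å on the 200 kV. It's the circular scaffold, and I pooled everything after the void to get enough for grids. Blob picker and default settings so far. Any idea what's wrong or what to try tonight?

Most likely the broad pool gave you a mixture of empty, loaded and oversized discs plus aggregates, and blob picking added junk. Sam50 is also only about 50 kDa, so the disc dominates alignment. Your CTF fits are good enough to see a barrel.

Tonight, assuming cryoSPARC:

- Keep the thinnest ice with fits better than about 5 Å, and remove obvious bad picks. Extract in a box around 250 Å, binned to about 2 Å per pixel.
- Run 150 to 200 classes with 40 to 60 iterations, a batch size of 400 per class and force max over poses/shifts off. Mask just outside the disc.
- Split by disc diameter and shape, and reclassify each group separately. Keep clean egg shapes, which may be tilted views or discs stretched around two barrels.
- Train Topaz on the barrel classes, repick, then try three or four ab initio classes from 12 to 6 Å, followed by heterogeneous refinement.

If the barrel sharpens within one size group, heterogeneity was the main problem. If uniform discs stay featureless, suspect empties or too little signal, and check the Sam50 to scaffold ratio on a gel.

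For new grids, pull on a Sam50 tag to remove empties and keep the central fractions of each SEC peak separate. Count barrels in 2D classes from each: in a tight circular belt, a second barrel displaces lipid, so two-copy discs may elute later than one-copy discs. You need just 3 µL per grid, so concentrate a narrow cut. If that still won't align, add mass with a Fab or partner subunits.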